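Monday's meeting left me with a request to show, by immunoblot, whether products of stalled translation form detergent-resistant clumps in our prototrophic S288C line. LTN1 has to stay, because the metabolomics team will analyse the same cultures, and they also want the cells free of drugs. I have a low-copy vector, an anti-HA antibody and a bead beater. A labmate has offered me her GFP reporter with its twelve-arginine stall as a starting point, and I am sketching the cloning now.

I should use lysine-free, HA-tagged Protein A ZZ stalled on a ribozyme-cleaved message. Editing the lysines out of the borrowed GFP would allow Rqc2's alanine-threonine tailing, yet leave me with a scarce protein whose aggregates are unlikely to show in untreated extracts. ZZ tolerates the loss much better.

I will encode arginine at each lysine position with common yeast codons, checking the tag and junctions as well. The reading frame will continue through a hammerhead ribozyme into GFP. My set will cover both lysine states, each with or without a stop preceding the ribozyme. Matching band strengths from the stopped pair are my signal to continue.

After bead beating, I will spin at around 1,000 g for five minutes, boil in SDS, and blot with the stacking gel attached. Only the much slower smear counts as aggregate, whereas the one near the monomer indicates tails. A separate RQC2 knockout should lack both. Since the support is qualitative and covers ZZ and ribozyme together, I will pilot them unchanged.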